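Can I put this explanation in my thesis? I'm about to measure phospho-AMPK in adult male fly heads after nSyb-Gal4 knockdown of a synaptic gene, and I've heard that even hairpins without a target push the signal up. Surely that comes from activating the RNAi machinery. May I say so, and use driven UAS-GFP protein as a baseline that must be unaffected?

Neither claim is safe yet. The rise itself is real: with nSyb-Gal4, a hairpin lacking any fly target roughly doubles phospho-AMPK in male heads relative to the driver alone. RNAi activation is only a candidate explanation. Strong expression of any UAS transgene might do likewise, so GFP cannot be presumed unaffected.

Write that driving the construct increases the signal and that the mechanism is unresolved. For your baseline, drive a non-targeting hairpin with nSyb-Gal4, blot it beside your knockdown, and assign an effect to your synaptic gene only when the knockdown clearly exceeds it.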